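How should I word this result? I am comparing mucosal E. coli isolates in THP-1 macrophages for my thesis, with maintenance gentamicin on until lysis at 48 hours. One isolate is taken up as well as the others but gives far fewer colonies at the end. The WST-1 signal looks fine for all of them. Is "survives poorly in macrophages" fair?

Not yet, because your isolate might be getting out alive and dying in the gentamicin. WST-1 averages over the well and can hide individual cells that expel bacteria as they die.

Run it again, and at 46 hours wash twice, plate the second wash to check for stragglers, and feed with antibiotic-free medium. At 48 hours, take off all the liquid and plate it (S), then lyse and plate that same well (L). Show S/(S+L) next to your usual percentage of baseline.

You also need to know that S isn't swollen by growth. For each isolate, incubate some supernatant free of macrophages and plate samples across the two hours. Don't substitute OD600, which can stay flat while sparse bacteria divide. If colonies increase, cut the window down and make sure you can still detect release.

If your odd isolate releases much more than the rest, write "low retention with high release" and leave survival open. If release is low and comparable at earlier harvests too, your wording is reasonable.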